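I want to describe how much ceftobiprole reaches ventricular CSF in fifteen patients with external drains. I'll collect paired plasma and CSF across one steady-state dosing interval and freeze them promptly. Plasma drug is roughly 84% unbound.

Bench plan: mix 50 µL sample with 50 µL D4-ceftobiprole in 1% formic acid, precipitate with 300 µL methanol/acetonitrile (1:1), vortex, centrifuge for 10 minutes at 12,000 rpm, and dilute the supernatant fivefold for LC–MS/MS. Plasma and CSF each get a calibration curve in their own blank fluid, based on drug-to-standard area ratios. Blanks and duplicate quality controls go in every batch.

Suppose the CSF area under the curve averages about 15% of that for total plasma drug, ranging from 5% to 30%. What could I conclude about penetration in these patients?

Besides removing protein, the organic solvent could carry some of this polar drug into the pellet, especially in plasma. But the D4 standard is added beforehand, binding is weak, and acid and solvent release bound drug, so both forms should be lost alike. Each fluid's own calibration also absorbs any consistent recovery difference. Changing your interpretation would take something like a twofold uncorrected error, where a few percent is more likely.

Formic acid could promote beta-lactam breakdown, but exposure is brief and shared by the standard. Tube walls could take up drug from protein-poor CSF before the standard arrives, but substantial adsorption is unlikely for such a hydrophilic compound at these concentrations.

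You could conclude that ventricular penetration is limited and variable, averaging about 15% of total plasma exposure. Relative to unbound plasma drug, that is about 18% (0.15/0.84), ranging from roughly 6% to 36%, assuming similar plasma binding across patients and negligible binding in CSF. The sixfold spread is probably mostly real and may reflect inflammation and drainage rate. This describes ventricular CSF in these drained patients, and judging treatment adequacy would require comparing the absolute CSF concentrations over time with the organism's MIC.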